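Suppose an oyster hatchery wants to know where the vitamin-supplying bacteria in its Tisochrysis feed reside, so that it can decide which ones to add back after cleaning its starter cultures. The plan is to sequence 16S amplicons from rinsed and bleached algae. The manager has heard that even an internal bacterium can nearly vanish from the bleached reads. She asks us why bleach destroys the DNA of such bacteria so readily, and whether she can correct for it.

The effect she has heard about is real. A chlamydial symbiont lives both inside Cladocopium and on its wall, and bleaching takes it from abundant to a few percent of reads or less.

But notice that her question assumes a mechanism. Bleach might damage the symbiont's DNA within the host more than that of other bacteria. It could also be that most of the population really is outside, so that the small share is accurate. The reason is unsettled, and Tisochrysis need not behave like Cladocopium, so we have no correction factor to give her.

What she can do is look. For each vitamin supplier, she should apply a specific fluorescence in situ hybridization probe to rinsed, unbleached algae, with an antisense control alongside. She then collects confocal stacks of a few dozen positive cells and counts internal and wall-bound signals in orthogonal views. Clear internal signal shows that some live inside, whatever the reads suggest.

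Meanwhile, she should list the depleted suppliers as closely associated, location unresolved, and keep an untreated starter until the images are in.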